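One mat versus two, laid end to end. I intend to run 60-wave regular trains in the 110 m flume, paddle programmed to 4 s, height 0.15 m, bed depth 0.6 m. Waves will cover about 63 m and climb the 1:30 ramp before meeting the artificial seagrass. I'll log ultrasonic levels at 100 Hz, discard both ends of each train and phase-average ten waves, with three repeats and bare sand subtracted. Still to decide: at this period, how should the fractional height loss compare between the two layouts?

At 4 s in 0.6 m of water, the wavelength is roughly 9.5 m and the Ursell number roughly 60, so the waves will have peaked crests and flat troughs. Energy will shift between harmonics after the ramp, changing height along the bed even without vegetation. The bare-sand runs share that pattern, however, so subtracting them at the same gauge positions should remove most of it. Phase-averaging keeps the harmonics, since they repeat every period.

The comparison therefore comes down to canopy drag. Dissipation scales roughly with height cubed, giving H/H₀ = 1/(1 + βx), where x is the vegetated length and β is the damping coefficient. Identical mats should have about the same β, but the second receives a slightly smaller wave and removes less height.

If one mat removes a fraction f, two should remove about 2f/(1 + f). For illustration, 5% becomes 9.5%, and 10% becomes 18%. I expect two mats to give a little under twice the fractional loss, and practically double if damping is weak.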